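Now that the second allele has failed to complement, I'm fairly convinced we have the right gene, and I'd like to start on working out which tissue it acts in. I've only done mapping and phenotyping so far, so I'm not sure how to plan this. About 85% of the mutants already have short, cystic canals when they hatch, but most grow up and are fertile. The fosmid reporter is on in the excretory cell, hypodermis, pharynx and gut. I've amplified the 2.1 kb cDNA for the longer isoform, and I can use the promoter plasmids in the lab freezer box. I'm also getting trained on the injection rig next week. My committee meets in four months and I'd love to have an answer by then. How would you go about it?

I'd do tissue-specific rescue, with the excretory cell as the favorite. First sequence your cDNA and test it under the gene's own promoter, since everything depends on that isoform working. If it fails, try the shorter isoform or genomic DNA.

Build the tissue constructs in parallel, using dpy-7 for hypodermis, myo-2 for pharynx and elt-2 or ges-1 for gut. For the canal, I'd amplify the 785 bp upstream of the T28H11.8 start codon. The common choices, pgp-12, glt-3 and vha-1, also express in other embryonic tissues, so rescue at hatching could come from those. Check in whole embryos that each promoter is active, and only in its intended tissue, while the canals are forming. Adding SL2::GFP after the cDNA shows this without tagging the protein.

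Inject at about 10 ng/µl with a red marker and carrier DNA to 100 ng/µl. Practice on wild type, then inject your fertile mutants directly. Keep three lines per construct and score canal length and cysts in about 50 carrier L1s and 50 non-carrier siblings each. With 85% penetrance, rescue should be obvious.

Allow a month for cloning and practice, another for lines and a third for scoring, leaving one spare. Start crossing in a canal marker now if you need one.

Rescue with a promoter you've verified shows that expression in that tissue is sufficient. T28H11.8 comes on several hours after the cell is born and may miss lumen initiation, so failure doesn't exclude the canal. If none works, combine promoters or try mosaic analysis with a rescuing fosmid, which also tests where the gene is required.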